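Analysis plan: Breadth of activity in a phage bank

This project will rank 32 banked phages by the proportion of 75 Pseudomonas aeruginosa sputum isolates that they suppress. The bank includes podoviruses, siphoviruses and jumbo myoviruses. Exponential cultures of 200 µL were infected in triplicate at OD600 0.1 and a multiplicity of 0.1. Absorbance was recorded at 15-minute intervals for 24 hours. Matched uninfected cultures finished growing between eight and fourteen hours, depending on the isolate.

**Primary outcome.** All pairs will be scored over a fixed interval, using R = AUC(infected, 0–24 h)/AUC(matched control, 0–24 h), where AUC is the area under the growth curve. We will not truncate at stationary phase, because lysis beginning afterwards would go uncounted and understate breadth. Susceptibility is defined as R < 0.8, subject to that boundary falling outside control variability. Phages will be ordered by the proportion of susceptible isolates.

**Secondary outcome.** The first time the cumulative ratio is below 0.8 will describe speed and will not affect rank.

**Sensitivity analysis.** Calls will be repeated with each control's plateau as the endpoint. Discordant curves will be examined for delayed lysis or regrowth. Continued decline against controls at 24 hours will trigger an extended pilot.

**Confirmation.** Purified phage will be plated in dilution series, with plaque-negative hits retested in 0.3% top agar.

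**Limitations.** Evidence for delayed lysis rests on few, related phages, and the interval has not been optimised. Liquid screening may miss siphoviruses and phages with turbid plaques. These scores are not established predictors of treatment success.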